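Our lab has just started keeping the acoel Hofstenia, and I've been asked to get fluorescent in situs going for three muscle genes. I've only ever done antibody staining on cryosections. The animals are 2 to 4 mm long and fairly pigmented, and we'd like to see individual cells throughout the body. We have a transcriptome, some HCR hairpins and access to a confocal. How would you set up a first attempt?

I'd start with whole-mount HCR on small animals, with a few cryosections alongside as a check on penetration. Include hatchlings if you can, as they're thinner and less pigmented.

Order 20 to 30 split-initiator probe pairs per gene as oligo pools, matching each gene to a different amplifier you own. Check them against the transcriptome, because muscle genes often have close paralogs. Use 647 for the weakest gene, 546 or 594 for the next, and 488 for the most abundant, since green autofluorescence is usually worst.

These are starting conditions, with RNase-free solutions throughout:

- Starve animals for about a week to reduce gut fluorescence. Relax them in isotonic magnesium chloride mixed 1:1 with seawater, then fix in 4% PFA for an hour at room temperature.
- Wash, step into methanol and leave overnight at −20 °C.
- Rehydrate and bleach under bright light in 1.2% peroxide, 5% formamide and 0.5× SSC, stopping once pale, usually within two hours.
- Treat one group with DEEP-Clear S1 (THEED, Triton X-100 and urea) for 30 minutes at 37 °C, then wash in 5× SSCT. It improves brightness and deep labeling in planarians, but may not in acoels. Compare it in single deep planes with no treatment and with proteinase K (2 µg/mL for ten minutes, then a 20-minute postfix).
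- Prehybridize, add 16 nM probe overnight at 37 °C, and wash four times for 15 minutes in warm probe wash buffer, then in 5× SSCT.
- Heat each hairpin separately to 95 °C for 90 seconds and cool for 30 minutes in the dark. Amplify overnight at 60 nM at room temperature.
- Wash, add DAPI and step into 75% glycerol in SSC. Mount with spacers between two coverslips so you can image both sides.

Use about five animals per condition, plus no-probe controls. Expect signal mainly in cell bodies, so it may not outline the fibers.

If signal is faint, try four 30-minute probe washes at room temperature. They're less stringent, so check that non-muscle tissue stays dark. If sections work but whole mounts don't, halve the animals after fixing and hybridize for two days. If both fail, check the initiator pairing and try unbleached sections. For stubbornly weak genes, fall back on riboprobes with tyramide amplification, which are well established in Hofstenia.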